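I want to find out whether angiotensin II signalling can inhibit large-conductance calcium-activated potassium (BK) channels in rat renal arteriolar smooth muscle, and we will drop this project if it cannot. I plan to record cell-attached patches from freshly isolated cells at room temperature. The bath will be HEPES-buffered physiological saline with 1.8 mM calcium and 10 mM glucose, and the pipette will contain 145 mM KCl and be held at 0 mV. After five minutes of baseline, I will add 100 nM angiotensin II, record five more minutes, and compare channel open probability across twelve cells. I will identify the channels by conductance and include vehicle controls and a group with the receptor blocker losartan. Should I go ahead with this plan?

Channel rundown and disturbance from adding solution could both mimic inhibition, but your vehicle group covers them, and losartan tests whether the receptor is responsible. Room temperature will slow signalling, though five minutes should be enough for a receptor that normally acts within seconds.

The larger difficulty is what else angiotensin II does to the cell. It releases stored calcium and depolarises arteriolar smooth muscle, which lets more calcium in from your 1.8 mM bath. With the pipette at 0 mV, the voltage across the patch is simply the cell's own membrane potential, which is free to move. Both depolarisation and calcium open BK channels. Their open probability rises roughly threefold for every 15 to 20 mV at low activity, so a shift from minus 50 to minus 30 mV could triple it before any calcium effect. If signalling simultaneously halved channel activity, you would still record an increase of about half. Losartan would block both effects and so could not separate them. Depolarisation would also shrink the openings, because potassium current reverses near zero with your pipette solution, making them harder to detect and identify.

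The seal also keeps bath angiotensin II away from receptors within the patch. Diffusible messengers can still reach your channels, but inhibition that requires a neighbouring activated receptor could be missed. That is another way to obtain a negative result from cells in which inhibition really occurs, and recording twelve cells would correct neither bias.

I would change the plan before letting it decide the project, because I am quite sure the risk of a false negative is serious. What must a better test preserve? The pathway is unknown, so it may need soluble messengers or calcium-activated enzymes, and dialysing the cell or buffering calcium low could lose it. Resting BK openings are also too rare to show much of a fall. Both points favour an intact cell whose calcium has been raised before the hormone arrives.

Whether the signal reaches channels under the pipette is something only an experiment can reveal. It does appear to: with calcium held high, bath angiotensin II tends to suppress their activity strongly, although the evidence is thin.

Keep your cell-attached arrangement, solutions and control groups, but first apply 1 µM ionomycin and wait for steady activity. Then add angiotensin II in its continued presence and compare open probability with that plateau. Image a few cells to make sure calcium stays level, and watch the single-channel amplitude for voltage shifts. I am reasonably sure this will show whether inhibition is possible, while leaving its physiological strength open.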